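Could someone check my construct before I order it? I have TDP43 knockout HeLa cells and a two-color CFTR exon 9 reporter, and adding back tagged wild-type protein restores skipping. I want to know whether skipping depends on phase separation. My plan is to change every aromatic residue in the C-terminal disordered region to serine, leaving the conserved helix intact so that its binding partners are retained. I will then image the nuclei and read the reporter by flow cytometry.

Change only the phenylalanines in the disordered segments to serine, and keep the tryptophans, tyrosine and helix. That blocks condensation while largely preserving skipping.

Sparing the helix does not protect splicing. The two tryptophans in its disordered flank support skipping by an unknown mechanism, although droplets form without them. Your design removes them too, so you would probably see poor skipping and wrongly blame the missing droplets. A tryptophan-only mutant lets you check this directly.

Compare condensation at matched nuclear concentrations. Confirm it with purified full-length protein, covering the physiological level of roughly 5 micromolar, with and without RNA, since a little RNA can restore slight condensation.

For each cell, divide the skipping-dependent signal by the constitutive signal and plot that against tag abundance. Include wild type, a disordered-domain deletion and an RNA-binding deletion. Also check endogenous targets in stable lines near normal expression, because the reporter can exaggerate defects.

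One noncondensing mutant that works argues against a requirement. It leaves submicroscopic assemblies, modest efficiency effects and neuronal roles open.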